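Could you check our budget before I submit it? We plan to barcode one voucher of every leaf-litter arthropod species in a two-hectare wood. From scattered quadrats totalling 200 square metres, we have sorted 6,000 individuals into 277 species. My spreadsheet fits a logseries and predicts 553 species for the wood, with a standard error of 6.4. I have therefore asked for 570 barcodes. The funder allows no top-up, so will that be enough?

It may not be. Your 6.4 matches √(0.69α), which suggests that the spreadsheet uses Fisher's variance for a species count. That variance levels off at α ln 2 and ignores that you searched only 1% of the wood. Recompute it before setting the budget.

1. Confirm the spreadsheet's formula, then return to the observations: s = 277 species, n = 6,000 individuals, sampled area a = 200 m² and total area A = 20,000 m².

2. Check the fit. Species seen once should be about twice as numerous as those seen twice. Follow up with a chi-squared test on grouped abundances.

3. Solve s = α ln(1 + n/α), giving α ≈ 60. Then ω = aα/n ≈ 2 m², and S = α ln(1 + A/ω) ≈ 553, as you found.

4. Set U = S − s = 276, x = a/(a + ω) ≈ 0.990 and X = A/(A + ω) ≈ 1. Calculate

   Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

   Chance variation in the unseen species contributes 276, and parameter uncertainty adds about 350. The standard error is 25, about four times yours, and S ± 1.96√Var(S) runs from roughly 504 to 602.

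5. Check this by simulation. Repeatedly draw a species count from Binomial(S, p), where p = ln(1 + a/ω)/ln(1 + A/ω). Give each detected species an abundance k ≥ 1 with probability proportional to xᵏ/k, and refit. The estimates should have a standard deviation near 25, and about 95% of the intervals should cover S. Nonparametric estimators are no check, because they give lower bounds.

Ask for about 605 barcodes, plus your allowance for failed reactions. Under the model, 570 has roughly a one-in-four chance of being too few. State that the figure assumes a logseries across the whole wood and ignores clumping. Field validation extends only to doubling the sampled area, and other abundance patterns could make the true total much lower.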